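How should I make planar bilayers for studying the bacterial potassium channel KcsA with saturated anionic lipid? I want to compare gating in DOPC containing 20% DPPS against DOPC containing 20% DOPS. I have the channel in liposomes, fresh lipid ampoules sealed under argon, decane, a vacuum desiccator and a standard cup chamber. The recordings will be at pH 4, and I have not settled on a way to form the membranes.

Best answer: People usually fret about oxidation of the unsaturated lipids, but fresh ampoules under argon make that unlikely. Your real choice is which liquid carries the ingredients to their destination. A carrier that dissolves some and leaves others as solids changes their proportions on the way, and the finished object gives no obvious sign of it.

With ordinary painting, decane would carry your DOPC and DOPS but little of your DPPS. You would get no membrane, or one with less DPPS than planned. A gating change caused by missing negative charge might then be blamed on saturation. Don't rely on warming or chloroform premixing, and don't settle for DOPS alone, since its kinked chains pack differently.

Deliver the lipid in water and bring in decane last. Suspend each mixture at 30 mM, which for 1 mL of the saturated version takes 18.9 mg DOPC and 4.5 mg DPPS. Mix 5 µL with 1 µL of proteoliposomes, place it over the aperture, and dry the cup horizontally under vacuum for an hour. Fill the cup, press its top until buffer passes the plug, fill the other chamber, and reseal with a brush carrying plain decane. This works with t-SNARE liposomes, but KcsA may not survive drying. Try the DOPS mixture first, where an intact channel should show its familiar conductance and activation by acid.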